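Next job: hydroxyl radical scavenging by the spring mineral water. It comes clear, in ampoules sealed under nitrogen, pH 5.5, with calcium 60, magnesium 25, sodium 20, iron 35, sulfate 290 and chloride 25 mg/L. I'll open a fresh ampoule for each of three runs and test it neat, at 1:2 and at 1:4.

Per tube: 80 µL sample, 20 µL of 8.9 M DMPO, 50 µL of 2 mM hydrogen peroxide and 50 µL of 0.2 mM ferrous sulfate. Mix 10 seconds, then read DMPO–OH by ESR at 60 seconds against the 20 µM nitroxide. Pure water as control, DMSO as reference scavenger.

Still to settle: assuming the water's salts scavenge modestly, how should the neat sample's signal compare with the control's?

I need to check what the water brings to the Fenton reaction, and the iron stands out. At 35 mg/L, it is about 0.63 mM. In clear water at pH 5.5, sealed under nitrogen, it should be mostly dissolved ferrous iron, and opening a fresh ampoule each time keeps it that way.

Putting 80 µL into a 200 µL reaction gives me 0.25 mM iron from the sample. The ferrous sulfate supplies only 0.05 mM, so the neat tube has six times the control's iron. Peroxide is 0.5 mM, enough to react with all of it, and much of that reaction will happen within 60 seconds. Even at 1:2 and 1:4, I have about 3.5 and 2.25 times the control's iron.

Could scavenging offset that? DMPO is at 0.89 M and traps hydroxyl radicals very quickly, so salts at around a millimolar or less can barely compete. They would have to intercept roughly four fifths of the radicals to cancel the extra production. Iron can also destroy some of the adduct, so I would not expect an exact sixfold increase.

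I expect the neat signal to be well above the control, probably severalfold as a rough estimate, and to fall towards it with dilution. The calculated scavenging will be negative. To confirm the cause, I would run the sample without added ferrous sulfate. To assess the other salts, I would compare each dilution with a control matched for ferrous iron and pH, since pure water cannot isolate their effect.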